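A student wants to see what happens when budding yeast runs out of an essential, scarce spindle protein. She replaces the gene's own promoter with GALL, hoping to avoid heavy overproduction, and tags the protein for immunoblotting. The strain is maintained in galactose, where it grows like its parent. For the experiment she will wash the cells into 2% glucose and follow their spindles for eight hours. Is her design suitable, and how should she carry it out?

Keep GALL and make the shift to glucose as planned, because the medium in which the gene must be silent is what decides the choice.

**Question 1. When is GALL a poor choice, and does that apply here?**

It is a poor choice when a gene must stay off in raffinose. Repression there depends on Gal80 inhibiting Gal4, and complete inhibition needs two adjacent Gal4 sites. GALL keeps only one of the pair, which probably explains why it leaks more than full-length GAL1 despite being about 50-fold weaker when induced. This student's cells never enter raffinose. Her off state is in glucose, which adds repression through Mig1 and masks the difference between the promoters. She has no reason to rebuild the strain.

**Question 2. What steps should she follow?**

1. Confirm the promoter replacement by PCR, including the absence of an unmodified copy.
2. Grow the strain and its parent to early log phase in galactose, and take starting samples.
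3. Wash the cells and divide each strain between 2% glucose and fresh galactose medium.
4. Dilute as needed to keep them in log phase, so that the glucose does not run out.
5. Sample hourly for immunoblotting with a loading control, cell counts and microscopy.
6. Compare spindles with those of the parent in glucose and the modified strain in galactose, and relate any defect to the loss of protein.

**Question 3. Would full-length GAL1 improve the experiment?**

It is unlikely to help. Both promoters are strongly repressed in glucose, but GAL1 would load the cells with far more protein beforehand. That excess could disturb the spindle and would take longer to clear. Low induced expression is her goal, and normal growth in galactose suggests that GALL supplies enough. She can read a defect that appears as the protein disappears, and is absent from the controls, as the effect of depletion.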